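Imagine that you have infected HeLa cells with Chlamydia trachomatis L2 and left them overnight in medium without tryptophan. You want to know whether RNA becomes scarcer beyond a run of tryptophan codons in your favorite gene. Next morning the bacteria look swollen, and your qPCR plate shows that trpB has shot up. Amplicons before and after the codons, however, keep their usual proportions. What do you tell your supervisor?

Say that the question is still open. Medium withdrawal can raise trpRBA a hundredfold and produce persistence without causing downstream loss even in ytgCR, which does respond to harsher starvation. Those markers probably trip at a milder shortage, though the evidence is thin. So repeat with 120 micromolar indolmycin in tryptophan-free medium to block tRNA charging, alongside vehicle and fed controls, and confirm with interferon-gamma. Then measure a positive control for downstream loss itself. Until ytgD:ytgA falls below its fed value, your flat result speaks only for the medium you used.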